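It is tempting to read "no better than control" as "no directed migration" when tracking immune cells in collagen. Yet cells given equal attractant in gel and medium can still move outward, possibly because adsorption leaves a slight gradient. Subtracting their movement can erase a real response. Any baseline that imitates the treatment carries this risk.

We ask users to bear this in mind with submissions like the following.

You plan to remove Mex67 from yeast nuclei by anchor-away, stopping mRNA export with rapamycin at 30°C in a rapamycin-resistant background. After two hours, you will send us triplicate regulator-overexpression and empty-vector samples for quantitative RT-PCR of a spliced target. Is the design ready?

Your empty-vector cells, like the uniformly bathed ones, may already show the response you seek. If retention lowers the target, repression will be underestimated or missed. A drug-free baseline would reveal this, but could not restore the lost range.

In heat-sensitive mex67-5 cells, the nuclear exosome can degrade trapped mRNA. Reports are mixed, and extending this to anchor-away is an inference, though avoiding heat still leaves RNA trapped. Please check first with empty vector, with and without the exosome nuclease Rrp6, over 15 to 120 minutes. If the target falls and rrp6Δ rescues it, use that background. Harvest as soon as old mRNA has largely cleared, while the control still contains ample spliced transcript.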